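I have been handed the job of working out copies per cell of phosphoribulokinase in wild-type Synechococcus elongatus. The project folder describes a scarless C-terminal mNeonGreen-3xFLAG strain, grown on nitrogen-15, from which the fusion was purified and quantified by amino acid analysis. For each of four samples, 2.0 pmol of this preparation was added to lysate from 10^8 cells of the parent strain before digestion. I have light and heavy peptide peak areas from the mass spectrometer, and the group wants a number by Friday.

The cells being counted are the untagged parent, and the fusion enters only as a measured amount of purified standard. That settles how I should treat these data.

I would worry if I were counting the fusion inside tagged cells and calling that the wild-type level. With this organism and tag, I would then expect about half the normal abundance and provisionally double the count. Here, poor accumulation in the tagged strain could only have reduced the purification yield. The spike is 2.0 pmol however many cells it took to make, and the light peptides come from an unedited gene. Ordinary isotope dilution will do.

1. I will choose several peptides unique to the enzyme and identical in the native and fusion forms. That excludes tag peptides and the C-terminal peptide altered by the junction.

2. I will check the records for the standard's purity and isotope incorporation. Contaminating protein would distort its assigned concentration, and incomplete labeling would distort the peak ratios.

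3. I will confirm that lysis and digestion were essentially complete and that the signals fall within the instrument's linear range.

4. For each sample, I will calculate the light-to-heavy ratio of every chosen peptide, inspect any that disagree, and take the median.

5. I will multiply that ratio by 2.0 × 10^-12 mol and by Avogadro's number, then divide by 10^8 cells. Copies per cell therefore equal about 12,000 times the ratio.

6. I will average the four samples and report their spread, along with the uncertainty in the cell counts and the standard's concentration.

That average goes to the group as the wild-type abundance under these growth conditions, with no factor applied for the tag.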